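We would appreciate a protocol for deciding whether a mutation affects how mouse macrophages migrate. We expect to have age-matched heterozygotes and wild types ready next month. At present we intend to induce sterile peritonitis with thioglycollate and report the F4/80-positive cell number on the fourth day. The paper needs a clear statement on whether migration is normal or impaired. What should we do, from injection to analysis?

The customary approach reads a normal day-4 number as normal migration, and it can overlook a defect completely. In HO-1+/− mice on C57BL/6J, that number is comparable to wild type, yet the macrophages migrate less both spontaneously and toward MCP-1 or VEGF. The frequency of such masking in other lines remains undetermined. Begin with the challenge that exposes the HO-1 difference, and use the transwell as the direct check on your mutant.

1. Plan four groups, with an LPS arm and a PBS arm for each genotype. Inject all of them intraperitoneally with 1 mL of 4% thioglycollate.

2. On day 4, give 1.25 µg LPS in 250 µL, or the same volume of PBS, intraperitoneally.

3. Lavage each animal four hours after its injection and determine its total of F4/80-positive cells.

4. For each genotype, subtract the LPS mean from the PBS mean. Compare these two falls directly with a genotype-by-treatment interaction and report its confidence interval. A significant fall in one genotype and a nonsignificant fall in the other is insufficient.

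5. No matter what step 4 shows, prepare macrophages from mice given no LPS. Eliciting with 3 mL of 3% thioglycollate works. Collect on day 4, purify by adherence, and match live cell numbers between genotypes.

6. Place 100,000 cells in serum-free medium with 0.5% BSA above a membrane with 5 µm pores. Set up lower chambers both with and without 10 ng/mL MCP-1. Count the underside after 18 hours.

Expect LPS to lower wild-type counts substantially. A smaller fall in mutants would suggest slower exit, but could also come from a blunted LPS response, such as less adhesion or cell death. The transwell tests movement without that complication. Report impaired motility if fewer mutant cells cross, and reserve "normal" for agreement between genotypes in both assays.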